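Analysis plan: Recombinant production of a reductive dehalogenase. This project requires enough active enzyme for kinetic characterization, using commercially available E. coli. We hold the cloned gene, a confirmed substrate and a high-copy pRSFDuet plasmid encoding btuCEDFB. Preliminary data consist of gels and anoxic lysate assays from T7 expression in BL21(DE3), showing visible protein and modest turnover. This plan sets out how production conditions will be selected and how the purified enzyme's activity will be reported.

We will first test the gene under trc control in DH5α. Optimizing only within BL21(DE3) could miss a large gain, because DH5α can produce more active dehalogenase even without added transport genes.

The same trc construct will go into both hosts, each with either the uptake plasmid or its empty backbone. DH5α with the uptake plasmid is the expected leader. Although that strain has no T7 polymerase, the helper may give about twice the cobalt loading and activity. These expectations have little replication behind them, and the matched cultures will test both.

Conditions will be ranked by product per amount of cells in anoxic assays containing titanium(III) citrate and methyl viologen. Band intensity will not count, because protein lacking cofactors also stains.

For purified samples, we will report occupancy, defined as moles of cobalt per mole of enzyme, alongside specific activity divided by occupancy. A constant quotient across conditions will suggest that loading explains the differences. We will credit a gain to the promoter only if everything else was held fixed.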